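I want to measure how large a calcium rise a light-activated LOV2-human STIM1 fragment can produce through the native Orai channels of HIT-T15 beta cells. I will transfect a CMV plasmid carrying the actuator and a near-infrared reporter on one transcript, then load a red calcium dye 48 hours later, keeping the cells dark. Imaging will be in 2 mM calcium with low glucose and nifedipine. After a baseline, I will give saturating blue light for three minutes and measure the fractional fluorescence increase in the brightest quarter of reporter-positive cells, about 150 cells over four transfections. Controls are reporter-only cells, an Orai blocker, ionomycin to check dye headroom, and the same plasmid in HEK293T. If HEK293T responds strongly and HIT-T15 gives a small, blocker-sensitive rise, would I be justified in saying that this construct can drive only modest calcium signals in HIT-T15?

Your controls remove several ordinary reasons for a small signal. Ionomycin will reveal a dye near saturation, reporter-only cells will reveal blue-light artifacts, and the blocker ties the rise to Orai. STIM1 can also inhibit L-type channels, which in a beta cell might subtract from the calcium it lets in, but low glucose and nifedipine leave little of that current to lose. A poor fit between human STIM1 and hamster Orai would be a real limit of the construct, so it would not undermine your claim.

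What is the actuator doing during those 48 hours in the dark? LOV2 caging is incomplete, and a small fraction of the molecules is open at any moment. With a CMV promoter, that fraction could be enough to engage much of a small native Orai pool. Because actuator and reporter share a transcript, your brightest quarter contains the very cells where this is most likely.

Those cells would begin with raised calcium and fewer channels left for light to recruit. Your fractional increase would then have both a larger denominator and a smaller numerator. Two days of influx could also inactivate channels or increase calcium clearance, blunting the response even if resting calcium looked ordinary. You would see a small, blocker-sensitive rise with dye headroom to spare, while dimmer cells that you excluded might respond much better. A strong HEK293T response cannot exclude this, since those cells have their own channel supply and calcium handling.

I cannot tell whether the leak is that large here, but your selection assumes that more actuator gives more response, so I would hold the claim for now. Analyze all reporter-positive cells in the same recordings, plotting response against reporter brightness. Also add the blocker in darkness and see whether baseline calcium falls more in bright cells than in reporter-only cells. If responses level off at a modest value with no sign of dark influx, your conclusion is justified under these conditions. If they peak at lower expression, report that peak instead.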